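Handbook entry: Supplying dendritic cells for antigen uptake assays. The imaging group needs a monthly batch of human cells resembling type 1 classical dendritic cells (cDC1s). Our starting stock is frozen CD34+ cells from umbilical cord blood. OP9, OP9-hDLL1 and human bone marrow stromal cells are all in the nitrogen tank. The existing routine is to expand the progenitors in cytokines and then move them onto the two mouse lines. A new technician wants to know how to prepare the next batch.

Follow the existing routine. It becomes doubtful when progenitors come from non-mobilized adult blood, because those can fail to expand without feeders and grow poorly on OP9 stroma alone. They can do much better plated directly on irradiated human marrow mesenchymal stromal cells mixed 3:1 with OP9-hDLL1. Our stock is cord blood, a source for which the routine was developed, so that concern does not apply.

1. Thaw the progenitors and count the live cells. Yields cannot be compared between batches without this starting number.
2. Pre-expand them in the established cord blood cytokine mixture, at its usual doses and duration. Cord progenitors multiply well without feeders, which makes each vial go further.
3. Count again and record the fold expansion. This catches a poor vial before weeks are spent on it.
4. Prepare OP9 mixed with OP9-hDLL1 a day before transfer, at the routine ratio. The stroma needs time to attach, and OP9-hDLL1 provides the Notch signal that favors cDC1 differentiation.
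5. Add the expanded cells in the usual FLT3L-containing differentiation medium. Feed on schedule, since cytokines and nutrients run down during culture.
6. Harvest on the established day and stain for viability, HLA-DR, CLEC9A, XCR1 and CD14. CD141 alone is unreliable because monocytic cells can also express it.
7. Sort the population the imaging group needs. Otherwise, uptake by cDC2-like or monocytic cells could be credited to cDC1s.
8. Size the next batch by dividing the target cell number by the product of gated yield per starting progenitor and sorting recovery. This allows for both unwanted cells and sorting losses.

Laboratories report mixed results with these feeder systems, and the evidence for the adult blood alternative is limited. Check each new cord lot in a few wells before promising a delivery size.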